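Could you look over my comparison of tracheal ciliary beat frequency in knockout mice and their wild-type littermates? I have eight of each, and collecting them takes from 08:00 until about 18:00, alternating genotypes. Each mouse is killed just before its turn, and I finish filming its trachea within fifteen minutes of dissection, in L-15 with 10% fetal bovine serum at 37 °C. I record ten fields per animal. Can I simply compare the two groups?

Yes, go ahead. Bath composition and drift become a concern when excised trachea waits for hours. Frequency then falls in salts lacking glucose, and rises by roughly a third over twelve hours in a simple sodium chloride, potassium chloride and glucose bath. Your working day is long, but each trachea is filmed within fifteen minutes, so those slow changes have no time to develop. Keep your medium and temperature. Average the ten fields for each mouse, compare genotypes with animals as the replicates, and report the difference with its confidence interval. No drift correction is needed.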